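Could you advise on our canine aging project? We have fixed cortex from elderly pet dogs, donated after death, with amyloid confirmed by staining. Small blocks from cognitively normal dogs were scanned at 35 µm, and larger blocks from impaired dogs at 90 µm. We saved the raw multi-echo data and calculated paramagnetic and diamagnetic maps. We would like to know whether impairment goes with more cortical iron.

Bring every block to 90 µm before comparing the dogs. Crop the finer k-space at unchanged field of view, then repeat everything from unwrapping through source separation, keeping physical kernel sizes equal. Smoothing finished maps misses reconstruction bias.

In fixed amyloid mouse cortex, bigger voxels push DECOMPOSE-QSM's paramagnetic mean up and its diamagnetic magnitude down, rather than canceling both. Your impaired dogs could thus appear iron-loaded purely through their protocol. This is unconfirmed in dogs, so check both components in your normal blocks before and after cropping, and support any remaining group difference with staining.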